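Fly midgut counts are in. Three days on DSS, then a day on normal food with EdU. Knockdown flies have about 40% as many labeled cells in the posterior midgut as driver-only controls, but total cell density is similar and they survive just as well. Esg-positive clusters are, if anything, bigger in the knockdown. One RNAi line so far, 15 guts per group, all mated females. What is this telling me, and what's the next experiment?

My best bet is that knockdown progenitors are being made but are slow to differentiate. Much of the EdU in a damaged midgut marks endoreplication in maturing enteroblasts and young enterocytes, so a stall there would give fewer labeled cells and bigger esg clusters. A simple stem cell division defect should shrink the clusters.

Timing is the next possibility, since knockdown guts may have mounted their response earlier and be winding down by day four. The flies could also be eating less, and so getting less EdU and DSS. Normal density and survival don't separate these, because DSS causes relatively little enterocyte loss and four days is a short test.

I'd repeat with PH3 staining before DSS, on days two and three of treatment, and after one and three days of recovery, alongside sucrose controls. Keep to about 15 mated females per group and count mitoses blind across the whole midgut. At the recovery points, add Delta for stem cells, Su(H)GBE-lacZ for enteroblasts and Pdm1 for enterocytes.

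Normal PH3 with accumulating enteroblasts supports a differentiation block, while clusters full of Delta-positive cells suggest an earlier, Notch-like fate defect. An earlier PH3 peak with clusters that then resolve means faster repair. Low PH3 throughout means division really is reduced, provided a blue dye feeding assay shows equal intake. If intake differs, label dissected guts in 10 µM EdU for an hour and compare damage before interpreting it.

Set up a second, nonoverlapping RNAi line and a UAS-only control now, since this could still be off target, and use Gal80ts to restrict knockdown to adults if you aren't already. If the markers are ambiguous, esg-ReDDM or esg flip-out tracing will show directly whether new enterocytes are being made.

While the crosses go, rescore your existing images by nuclear size and esg status. If the missing EdU cells are mostly the large polyploid ones, you already have good support for a maturation defect.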